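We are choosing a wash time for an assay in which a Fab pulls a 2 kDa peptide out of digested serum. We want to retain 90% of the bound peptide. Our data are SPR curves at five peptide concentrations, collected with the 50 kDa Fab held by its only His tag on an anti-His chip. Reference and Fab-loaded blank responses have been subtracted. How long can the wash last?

Without rebinding, retention is exp(−kd × t), so the limit is 0.105/kd. Everything depends on kd.

Response follows mass, so the corrected signal equals bound peptide minus any Fab lost beyond that in the blank. Binding itself can apparently cause such loss. At a mass ratio of 25, each 1% of Fab lost subtracts 25% of the peptide's maximum signal. Look for downturns or negative tails growing with concentration, and exclude reference binding. Without those signs, fit globally.

With them, treating the deficit as constant after injection gives R = A × exp(−kd × t) + offset. Fit dissociation alone, letting the offset go negative. Forcing zero would inflate kd and shorten your wash needlessly.

During injection, binding dominates until the downturn, so fit only that earlier stretch to R = Req × (1 − exp(−kobs × t)). Since 1:1 binding gives kobs = ka × C + kd, the intercept against concentration checks kd.

The constant deficit is an unvalidated approximation. If kd changes with concentration or fitting window, remeasure using biotin capture before setting the wash.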